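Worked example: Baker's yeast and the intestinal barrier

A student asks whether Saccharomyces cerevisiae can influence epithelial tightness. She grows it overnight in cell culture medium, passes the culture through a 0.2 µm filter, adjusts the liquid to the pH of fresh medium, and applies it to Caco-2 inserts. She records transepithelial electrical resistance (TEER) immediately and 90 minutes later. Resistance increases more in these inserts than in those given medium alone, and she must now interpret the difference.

TEER readings arise when a small current is passed across a monolayer. Tight junctions restrict the movement of ions between cells, so tighter junctions generally give higher resistance.

That interpretation becomes unreliable when live yeast share the chamber. For approximately six hours they can push resistance upward even as junctions loosen, perhaps because they settle and multiply on the surface. Such experiments require tracer flux. Here, however, the 0.2 µm filter removed the yeast before the liquid reached the epithelium, and the ordinary analysis applies.

The student subtracts the resistance of a blank insert from each reading and multiplies by the membrane area to obtain Ω·cm². She divides each insert's 90-minute value by its value immediately after addition, then compares these ratios with those of the medium controls across independent experiments. Readings should be taken at the same temperature, and she has already matched pH.

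If the larger increase is reproducible, she can report that the yeast-conditioned medium tightened the barrier to ions over this period.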